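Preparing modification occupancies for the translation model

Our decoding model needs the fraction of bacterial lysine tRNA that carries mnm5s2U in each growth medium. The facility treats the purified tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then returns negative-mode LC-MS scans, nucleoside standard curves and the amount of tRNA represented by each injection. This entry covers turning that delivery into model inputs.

The usual calculation divides free mnm5s2U by tRNA amount, but it omits an unidentified digestion product 154 Da heavier. Fully modified tRNA can therefore look partly unmodified.

1. Extract m/z 456.1 ±0.2 across the run, because this product may elute separately. Also extract 302.081 (free) and 608.106 (resistant dinucleotide). Do this even when little dinucleotide remains, since its cleavage apparently feeds the product.
2. Require matching isotopes, modified-base fragments and a clean enzyme-only blank, because mass alone cannot establish origin.
3. Add area/response factor for all three forms, then divide by tRNA amount. Each needs its own factor, so mark occupancies based on a shared factor as semiquantitative.
4. Request varied enzyme doses and times, ideally including a known amount of modified oligonucleotide, to test for constant, complete totals. Support so far is one laboratory's qualitative evidence, and nucleoside spikes bypass cleavage.
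5. Keep ordinary calibration if the extras are negligible. If they are large and uncalibrated, give the model lower bounds, because no standard correction exists.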